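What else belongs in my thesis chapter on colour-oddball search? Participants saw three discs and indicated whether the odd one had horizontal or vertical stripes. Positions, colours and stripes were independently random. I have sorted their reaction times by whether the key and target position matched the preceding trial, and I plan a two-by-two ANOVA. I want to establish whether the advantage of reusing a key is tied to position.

You need older trials. Your ANOVA could show no advantage at new positions even though responses from two or more trials ago do transfer there. The evidence for this is limited, so check it directly.

Before exclusions, code response matches R_k and colour matches as ±0.5 for lags 1–8, with repeats positive. Note whether the current target's position then held a target, a distractor or nothing. Fit all lags together in a mixed regression with response, position category, their interaction and colour, allowing participants' effects to vary.

Test the different-position advantage at lag one, its average over a preselected older window, and the gap between them. Reserve "strictly position-specific" for the case where both estimates exclude a worthwhile effect.

Next, replace the response terms with Σ R_k λ^(k−1) g(d_k), where λ is retention from zero to one and d_k is the distance between targets. Fit uniform, same-position-only and exp(−d/σ) forms of g by maximum likelihood per participant, and compare AIC. Inspect held-out predictions and lag profiles, because winning does not guarantee getting the time course right.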